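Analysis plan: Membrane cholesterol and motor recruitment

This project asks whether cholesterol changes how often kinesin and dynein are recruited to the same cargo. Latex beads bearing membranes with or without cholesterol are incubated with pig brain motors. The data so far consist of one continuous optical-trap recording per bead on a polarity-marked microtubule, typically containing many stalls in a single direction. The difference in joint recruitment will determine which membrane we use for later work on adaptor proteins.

Existing recordings will serve only to estimate p, the plus-directed share of one-way placements, for each membrane. They describe the motors engaged in one orientation, so comparing them could mistake a change in which motor wins for a change in recruitment.

The primary outcome will come from new, equally sized beads tested repeatedly. After each observation of about 45 seconds, we will withdraw the bead from the surface, interrupt the trap to permit tumbling, and return the same bead to its microtubule. Each active placement will count as one trial, regardless of its stall count.

Testing will end when both directions have appeared or pⁿ + (1−p)ⁿ drops below 0.05, with n calculated separately for each membrane. We will compare the proportions of motile beads showing both directions.

The stopping rule assumes similar beads and independent orientations, which remain unverified for these membranes. We will therefore compare first-retest reversals with 2p(1−p), the expectation if all carry both. Ciliobrevin will provide a further check, since beads with concealed kinesin should stay motile and move plus-ward.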